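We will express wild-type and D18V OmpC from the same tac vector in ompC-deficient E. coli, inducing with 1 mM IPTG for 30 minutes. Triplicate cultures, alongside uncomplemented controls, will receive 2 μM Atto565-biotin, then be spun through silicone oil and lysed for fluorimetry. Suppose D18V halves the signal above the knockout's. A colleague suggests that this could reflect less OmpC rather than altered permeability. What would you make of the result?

Subtracting the knockout removes trapped medium, surface binding and entry through other porins, provided those are similar across strains. What remains depends on both the number of working OmpC channels and the passage through each. Using the same vector and induction should match synthesis reasonably well, but it does not cancel differences in folding, assembly or degradation, so your colleague's question is fair.

To explain the whole result, though, D18V would need to cut assembled OmpC by about half, or more if accumulation is approaching a plateau. Residue 18 of the mature protein lies in the first barrel strand and faces the channel, near the constriction. It is outside the signal peptide and the C-terminal assembly signal, and valine is well suited to a beta strand. Porins generally tolerate single substitutions in the pore lining, whereas removing a charge there is a direct way to alter passage of a bulky dye that fits tightly. A twofold assembly defect is possible, but I think it is the less likely explanation.

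The background might also cancel imperfectly, because inducing OmpC can compete with assembly of other porins, a burden the knockout lacks. However, both complemented strains bear that burden, and 30 minutes allows only limited dilution of existing porins. This could shift the exact ratio, but is unlikely to create a halving unless the signal above background is small.

I would read the result as D18V reducing OmpC-dependent accumulation, most likely by altering passage through the pore. Before stating that as a per-channel effect, compare heated and unheated outer membrane samples from the same cultures on a gel or blot. Similar amounts of trimer would answer your colleague, while half as much would favour their explanation. I would not equate half the endpoint signal with exactly half the permeability without initial uptake rates.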